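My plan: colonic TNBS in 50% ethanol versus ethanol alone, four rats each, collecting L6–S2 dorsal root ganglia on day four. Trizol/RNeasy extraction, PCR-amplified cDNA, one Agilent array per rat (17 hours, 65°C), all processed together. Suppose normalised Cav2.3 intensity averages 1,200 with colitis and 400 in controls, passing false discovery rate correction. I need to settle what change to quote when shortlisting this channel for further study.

The ratio of the means is 1,200 divided by 400, or three. If follow-up work found no increase despite good array quality checks, the steps to revisit would be amplification and hybridisation, since both can distort one transcript while leaving the array as a whole looking normal.

PCR does amplify some sequences better than others. However, the comparison is between the same sequence in two groups, so a consistent bias largely cancels. Creating a threefold difference would require efficiency to differ by group, by roughly 6–8% per cycle over 15–20 cycles, specifically for this transcript relative to those driving normalisation. Processing everything together leaves little reason for that. Random amplification of scarce templates is also an unlikely explanation, because pooled ganglia provide ample RNA and such noise would scatter the rats rather than separate the groups.

A local hybridisation blemish would similarly have to strike the same probe on several arrays from one group. Cross-hybridisation is more reproducible, but it would require a similar transcript to be both abundant and strongly induced. With long Agilent probes washed under standard conditions, that is possible but not the likeliest reading. A constant nonspecific background would shrink the ratio: if 100 units of each signal were background, the underlying change would be about 3.7-fold. Conversely, picking a hit from thousands of probes tends to flatter its size somewhat. Neither effect is likely to alter the shortlisting decision.

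The change to quote is an approximately threefold increase in Cav2.3 transcript signal, a log2 change of about 1.6, in whole L6–S2 ganglia on day four relative to ethanol controls, together with its adjusted p-value. That justifies shortlisting the channel, with qPCR on unamplified cDNA as the natural first step of the follow-up.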